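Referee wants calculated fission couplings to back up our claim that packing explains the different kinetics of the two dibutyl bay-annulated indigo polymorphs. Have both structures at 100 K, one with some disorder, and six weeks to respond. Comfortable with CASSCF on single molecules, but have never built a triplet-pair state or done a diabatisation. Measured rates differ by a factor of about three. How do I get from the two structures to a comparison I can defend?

I would use a fragment-based diabatic model, which builds the triplet pair directly from monomer orbitals and avoids a separate diabatisation. Michl and Havlas's program SIMPLE is designed for this. Spend the first week reproducing a published example.

Next, extract every distinct neighbouring pair with core contacts within about 5 Å. Keep the experimental heavy atoms, normalise the C–H distances, and treat each disorder component separately, never averaging coordinates. Use identical settings throughout, with a basis such as 6-311+G. If you trim the butyls to save time, keep any part lying over the neighbour's π core. Such contacts can change perylenediimide couplings without shifting excitation energies. Your dye may differ, so check the trimmed coupling against the full dibutyl pair in each polymorph.

Calculate the coupling from each localised singlet to the triplet pair, including charge-transfer mediation. Compare squared couplings summed over neighbours, and report exciton splittings too. Then vary the charge-transfer energy by ±0.2 eV and the slips and separations by ±0.1 Å. If your kinetics were measured at room temperature, get unit cells there to check thermal expansion.

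Around week four, cross-check the dominant pairs with state-averaged CASSCF(4,4), localising the active orbitals on each monomer to identify the configurations. If you have Q-Chem, RAS-2SF is a convenient alternative.

A threefold rate difference needs only a 1.7-fold coupling difference, or about 30 meV in activation energy at room temperature. If the ordering survives your checks, claim that the couplings are consistent with the kinetics. Otherwise, packing may be acting through the energetics, and you should soften the claim accordingly.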